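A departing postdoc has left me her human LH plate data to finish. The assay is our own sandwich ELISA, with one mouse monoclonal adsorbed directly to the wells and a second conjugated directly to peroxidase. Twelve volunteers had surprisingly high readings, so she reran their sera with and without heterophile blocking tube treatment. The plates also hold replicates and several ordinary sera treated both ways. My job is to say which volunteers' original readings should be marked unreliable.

Could the blocker be generating signal of its own? That is a concern with Beckman Access/DxI LH, where treated samples sometimes leap upward, apparently because the added mouse antibodies meet goat anti-mouse complexes on the particles. Our capture antibody sits straight on the plastic and our detector carries its own enzyme. With no anti-mouse reagent anywhere, that route is absent, and the routine analysis is appropriate.

I'll check the standard curves and confirm that treatment left the ordinary sera alone, as I would with any blocker. Next I'll get the coefficient of variation from the replicates and work out each volunteer's percentage change as 100 × (treated − untreated)/untreated.

A drop larger than about 2.8 times the percentage CV will earn the label "probable heterophile interference," since it suggests that something was bridging our two monoclonals. Those original readings get marked unreliable. For stable samples I'll write "no interference demonstrated," remembering that blockers can miss some antibodies, and I'll pass along any that still look physiologically implausible for follow-up.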